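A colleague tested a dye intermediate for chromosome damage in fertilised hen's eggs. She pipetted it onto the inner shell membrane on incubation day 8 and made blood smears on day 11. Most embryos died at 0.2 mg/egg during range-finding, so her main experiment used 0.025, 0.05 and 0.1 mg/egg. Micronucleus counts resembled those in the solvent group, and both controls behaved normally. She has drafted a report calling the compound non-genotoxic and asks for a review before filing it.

The conclusion should wait for a retest with a single application on day 9. Her compound was strongly toxic below 1 mg/egg, so it may kill day-8 embryos at doses too low to induce micronuclei. Benzo[a]pyrene gives a false negative in just this way. Embryos one day older can tolerate roughly two to ten times as much of some compounds, which can be enough to reveal the damage. I would ask her to proceed as follows.

1. Repeat the range-finding on day 9, going beyond ten times the old limit, which here means above 1 mg/egg if solubility allows. Find the highest dose that leaves at least 40% of embryos viable. This step matters most, because reusing her original doses would waste any added tolerance.
2. Apply at least three doses up to that limit, alongside solvent and positive controls. Allow up to 18 eggs for each toxic dose.
3. Collect blood on day 11 as before, and score 1,000 erythrocytes in each of six viable eggs per group.
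4. Convert each egg's count x to √x + √(x+1), then average within groups.
5. Accept the run only if the solvent mean is no higher than its historical mean plus two standard deviations and the positive control reaches its historical mean minus two standard deviations.
6. Flag any mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05). Confirm that the increase exceeds the historical range and is dose-dependent or reproducible.

She should not spread treatment over days 8, 9 and 10 instead. That can deliver more in total, but it has no demonstrated advantage for detection.

Support for the later application comes from only a few compounds, and the reason for the tolerance is unknown, so day 8 was the right place to start. Her new range-finding will show whether this intermediate is better tolerated.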